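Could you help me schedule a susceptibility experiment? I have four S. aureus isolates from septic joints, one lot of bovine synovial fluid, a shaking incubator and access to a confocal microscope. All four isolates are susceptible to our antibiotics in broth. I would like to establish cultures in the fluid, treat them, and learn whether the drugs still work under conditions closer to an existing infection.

S. aureus forms aggregates in synovial fluid, and they keep enlarging, so your dosing time selects the size you test. Patients can have microscopic aggregates or visible clumps. Choosing an hour for convenience leaves you unsure which you modelled.

Set your target from aspirates if you have them, inspecting each whole sample for clumps first. Otherwise, use 5–30 µm for the microscopic form, although the clinical evidence for that range is thin.

Inoculate at 10^5 CFU/ml and shake at 37°C and 200 rpm. Expect that range near 6 hours and visible clumps near 9. Experience elsewhere is mixed, so rehearse with every isolate in your final vessel. Stain with SYTO 9 and measure the widest spans before, at and after 6 hours.

Dose separate cultures at each size, since efficacy may differ. If a microscopic culture clumps visibly, restart with a shorter incubation. Never judge readiness by poor killing, which would build in your answer.

Include load-matched broth and synovial cultures dosed at inoculation. Count at dosing and 24 hours later, dispersing first with 5 minutes of bath sonication and 30 minutes of proteinase K (100 µg/ml, 37°C).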